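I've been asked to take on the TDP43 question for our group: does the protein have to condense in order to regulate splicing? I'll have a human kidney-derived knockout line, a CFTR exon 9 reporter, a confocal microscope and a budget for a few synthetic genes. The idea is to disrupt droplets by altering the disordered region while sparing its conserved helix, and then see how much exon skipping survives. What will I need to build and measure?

The choice of mutant matters most. My instinct is to replace every aromatic flanking the helix, but in cultured human cells that impairs reporter skipping almost as much as deleting the C-terminal domain. I would wrongly blame the droplets. At least part of that loss comes from two tryptophans that contribute separately from droplet formation. Changing just those two to serine hurts reporter splicing much more than changing the phenylalanines, even though droplets still form and are more liquid.

First, then, I'll change only the region's phenylalanines to serine, keeping the tryptophans, tyrosine and helix. This blocks visible condensation and largely preserves splicing.

Second, for imaging, I'll make wild-type and mutant versions with GFP in place of the RNA recognition motifs. I'll score droplets against nuclear fluorescence 24 hours after transfection, so that I compare nuclei holding similar amounts of protein.

Third, I'll measure reporter skipping in the knockout cells using the full-length mutant, with wild type and a C-terminal deletion as references. Expression has to be matched across all three. I expect the mutant to fall a little short of wild type.

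Fourth, I'll make stable lines with 2–4 µM nuclear TDP43 and run RT-PCR on ATG4B, DNAJC5, GPSM2 and ITPR3. I expect roughly wild-type cryptic exon skipping. The reporter can't stand in for these transcripts, because all-aromatic mutants that fail on it keep substantial endogenous activity, for reasons that are unclear.

Last comes the wording of the claim. The tryptophans could be sustaining assemblies on RNA too small for me to see, so my conclusion will concern bulk condensation and won't extend to all self-association. The mutant tests that either way.

Today I'll order the phenylalanine-to-serine gene in its full-length and imaging versions, along with primers for the four endogenous targets.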